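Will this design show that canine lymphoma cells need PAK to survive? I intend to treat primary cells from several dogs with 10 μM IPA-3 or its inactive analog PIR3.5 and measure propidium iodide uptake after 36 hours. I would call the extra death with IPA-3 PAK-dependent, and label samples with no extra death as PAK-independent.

Most people would start with that subtraction, but it cannot support either label. The two compounds need not share side effects, and the analog can be toxic in its own right.

That is known in human HL-60 suspension cultures. At 20 μM for 48 hours, PIR3.5 kills about 90% of those cells and IPA-3 about 30%, though the analog is mild in most leukemia lines. The cause is unknown, so treat it as a risk to check in your dog cells.

Divide each sample among DMSO, PIR3.5 and IPA-3 at your own dose and duration. To compare dogs, use one density and check exposure, since equal doses may load cells unequally. After one hour, measure IPA-3's mean fluorescence by flow cytometry (405 nm excitation, 450 nm emission), subtract the untreated signal and divide by cell volume.

Where PIR3.5 resembles DMSO, keep it as supporting evidence. Where it kills substantially, check another lot, and neither subtract its effect nor call IPA-3 nonspecific. Base any claim of PAK dependence on adding an unrelated inhibitor and genetic depletion.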